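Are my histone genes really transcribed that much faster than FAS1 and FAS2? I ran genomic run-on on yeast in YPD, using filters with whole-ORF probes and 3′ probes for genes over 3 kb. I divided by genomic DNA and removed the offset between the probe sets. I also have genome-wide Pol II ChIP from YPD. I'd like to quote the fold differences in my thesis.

Those numbers could misstate the gap, because within each probe set, run-on signal falls with length faster than ChIP does. Removing the offset leaves that artifact behind.

Z-score both log2 datasets over shared genes. Within each probe set, fit lowess curves against ORF length, and take bias = run-on curve − ChIP curve. Subtract bias × SD from each log2 run-on value, where SD is the run-on log2 standard deviation, then recalculate your ratios.

This trusts ChIP's trend and has support from only one platform, so check that your curves actually differ.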